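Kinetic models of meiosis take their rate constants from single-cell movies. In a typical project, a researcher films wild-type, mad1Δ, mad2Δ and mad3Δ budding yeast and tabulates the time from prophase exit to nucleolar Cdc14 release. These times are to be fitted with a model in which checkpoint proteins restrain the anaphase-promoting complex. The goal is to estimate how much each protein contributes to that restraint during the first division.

Cdc14 release does not mark the same meiotic stage in every genotype. It comes after metaphase I kinetochore splitting in wild type and mad3Δ, but often comes before it in mad1Δ and mad2Δ. A model that equates release with anaphase can therefore assign Mad1 and Mad2 the wrong inhibitory strength, however well it fits.

The inputs should instead come from cells carrying Rec8-GFP and a red kinetochore label. Anaphase I is assigned to the first frame of a steep, sustained decline in bulk Rec8, with the threshold checked against poleward separation in every genotype and then applied uniformly. Residual pericentromeric signal is ignored.

Two waiting times are then fitted. The first extends from kinetochore reclustering at prophase exit to splitting, and the second from splitting to Rec8 loss. Loss of Mad1 or Mad2 prolongs the first while shortening the second, which a single rate cannot represent. Restraint of anaphase is estimated from the second, and changes absent from mad3Δ should not be assigned to the checkpoint term.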